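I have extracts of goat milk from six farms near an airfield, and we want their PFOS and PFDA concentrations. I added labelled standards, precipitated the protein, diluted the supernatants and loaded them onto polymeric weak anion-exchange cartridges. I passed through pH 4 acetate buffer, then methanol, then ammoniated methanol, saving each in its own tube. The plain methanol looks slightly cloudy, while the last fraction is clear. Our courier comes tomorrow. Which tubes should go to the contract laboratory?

A hasty switch to the plain methanol would have you paying to analyse the wash and probably reporting falsely low concentrations. Send the ammoniated methanol.

An early organic fraction does deserve attention when the sorbent is magnetite coated in primary-secondary amine. Solvent alone can strip long-chain PFAS from those particles, leaving little for a later basic eluent. You used weak anion-exchange cartridges, which keep these acids bound through methanol and let go when ammonia removes the sorbent's charge. Cloudiness in the wash is consistent with its removing milk residue.

1. Evaporate the final eluates nearly to dryness under nitrogen, and redissolve them in the solvent the laboratory specifies.
2. Transfer them to polypropylene vials without PTFE liners, to limit contamination.
3. Include your procedural blank and spiked control, and state how much labelled standard you added.
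4. Accept the batch on the usual criteria, including corrected recoveries of 70–120%.

Nothing you describe calls for changing the extraction or buying analyses of the washes.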